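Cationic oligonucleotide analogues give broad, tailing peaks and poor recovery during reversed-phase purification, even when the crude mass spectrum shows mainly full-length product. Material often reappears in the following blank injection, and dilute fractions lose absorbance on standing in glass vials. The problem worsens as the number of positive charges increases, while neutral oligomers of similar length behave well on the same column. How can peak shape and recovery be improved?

The likeliest cause is adsorption of the cationic oligomer to ionised silanols on both the column and the glass, which explains the charge dependence, carryover and losses on standing. I would make these changes in order:

1. Collect and store in low-binding polypropylene, keeping solutions concentrated and mildly acidic. Rinsing old vials with 50% acetonitrile containing 0.1% TFA may recover material.
2. Use 0.1% TFA in both eluents to suppress silanol ionisation and provide ion pairing, since formic acid is usually too weak. For acid-sensitive backbones, neutralise fractions promptly or use 0.1 M triethylammonium acetate instead.
3. Switch to a well-endcapped, charged-surface C18 or a polymeric column, ideally wide-pore for longer oligomers. Run at 50 to 60 °C if the compound tolerates it.
4. Inject in a weak solvent, reduce the load if peaks are triangular, and clear carryover with repeated fast gradients and an acidic needle wash.

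To locate the losses, compare recovered absorbance with the column fitted and replaced by a union, and leave matched aliquots overnight in glass and polypropylene.

If the most highly charged compounds still tail, use cation exchange on a polymeric support with a salt gradient containing about 20% acetonitrile, then desalt. For cell work, exchange any trifluoroacetate for chloride or acetate afterwards.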